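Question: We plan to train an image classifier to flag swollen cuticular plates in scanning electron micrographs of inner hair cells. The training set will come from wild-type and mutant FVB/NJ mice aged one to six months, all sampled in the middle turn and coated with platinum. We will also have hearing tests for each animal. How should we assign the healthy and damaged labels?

Best answer: Your classifier will see only exteriors, and different structures can present the same kind of outline. Any rule based on form then sweeps in the impostors. Software that sizes gel pores does this when it treats trapped droplets as walls and reports the pores as too small.

Your impostor is the older healthy cell. In wild-type FVB/NJ mice, the plate can become larger and knobbed by about four months, for unknown reasons. Label every bulge as damage and you will partly be training an age detector. Good hearing doesn't guarantee a youthful surface, so those tests won't fix the labels.

The change is documented in only one colony, so establish it in yours with wild types at every age and the same cochlear position. Annotate area and knob presence separately. Reserve cochleas from each group for radial transmission EM sections, where a homogeneous, dense plate supports "healthy" and a discontinuous or displaced one supports "damaged". Wherever both kinds give the same surface view, label the images as unresolved.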